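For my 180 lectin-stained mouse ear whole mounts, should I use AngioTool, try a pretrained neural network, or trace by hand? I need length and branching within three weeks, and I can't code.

Use AngioTool. It's free, needs no coding, and gives length and junction counts, so 180 images should take days.

1. Export maximum projections at one magnification, avoiding folds and ear edges, and enter the pixel size.
2. Tune vessel diameter, intensity and small particle removal on about ten varied images, then lock the settings.
3. Hand count regions from five to ten images in Fiji, aiming for agreement within about 15%.
4. Run the rest blinded, checking overlays closely for hair follicles and false branches, and average per mouse.

If background defeats it, train ilastik by painting examples and give AngioTool the resulting masks. A pretrained network is only worthwhile if a colleague already has one working on similar staining. Keep hand tracing of small, systematically sampled regions as your fallback.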